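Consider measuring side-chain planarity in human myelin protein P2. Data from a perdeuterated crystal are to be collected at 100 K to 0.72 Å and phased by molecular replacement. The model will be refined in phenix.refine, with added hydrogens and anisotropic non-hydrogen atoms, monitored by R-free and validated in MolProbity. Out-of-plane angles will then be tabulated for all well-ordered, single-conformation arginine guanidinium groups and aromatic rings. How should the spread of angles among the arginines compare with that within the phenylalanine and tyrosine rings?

A crystallographer will first notice that phenix.refine restrains both guanidinium groups and aromatic rings towards planarity. At ordinary resolution, the tabulated angles would largely reflect those restraints. At 0.72 Å, however, there are many observations per parameter even with anisotropic refinement, and individual atoms are resolved. For well-ordered groups the data can pull the model away from the ideal plane. The restraints may trim the largest departures, but should not erase them.

Could the departures be modelling errors? Well-ordered atoms at this resolution are located to roughly 0.01–0.02 Å, which over a 1.4 Å bond amounts to about a degree. A twist of 10° moves an atom by roughly 0.2 Å, far beyond that uncertainty. The main source of false distortion, fitting one conformer into the density of two, is largely removed by selecting ordered, single-conformation residues. Crystal contacts might alter the angle of a particular surface arginine, but they can only exploit flexibility that the group already has, and would not reverse the comparison between residue types.

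That comparison follows from the bonding. An aromatic ring is closed, so moving one atom out of plane strains its neighbours and disrupts the ring's conjugation. The guanidinium group is open, and its NE–CZ bond has only partial double-bond character. Modest twisting about that bond costs little, and hydrogen bonds and salt bridges can readily pay for it. The CD atom can therefore lie appreciably out of plane while CZ and its three nitrogens remain nearly flat.

The arginines should thus show a clearly wider spread. As rough expectations, their CD–NE–CZ–NH torsions will commonly depart from planarity by several degrees, with some reaching 10–20°, whereas torsions within the phenylalanine and tyrosine rings will mostly stay within two or three degrees of flat.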